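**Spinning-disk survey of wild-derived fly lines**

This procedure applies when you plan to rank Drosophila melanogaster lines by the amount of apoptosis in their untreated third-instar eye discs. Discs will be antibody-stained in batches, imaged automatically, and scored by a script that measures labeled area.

1. Pilot cleaved Dcp-1 and cleaved Caspase-3 on separate control discs. Judging by appearance alone, Dcp-1 can reveal a band ahead of the furrow that Caspase-3 misses, but labs get different results.
2. Include induced death to verify staining, remembering that this doesn't demonstrate baseline sensitivity.
3. Score the anterior positive fraction at fixed settings so that discs are comparable.
4. Knock down reaper/hid/grim, because signal dependent on them should nearly vanish.
5. Rank lines using the confirmed marker. If both are blank, death remains possible, so try TUNEL first.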